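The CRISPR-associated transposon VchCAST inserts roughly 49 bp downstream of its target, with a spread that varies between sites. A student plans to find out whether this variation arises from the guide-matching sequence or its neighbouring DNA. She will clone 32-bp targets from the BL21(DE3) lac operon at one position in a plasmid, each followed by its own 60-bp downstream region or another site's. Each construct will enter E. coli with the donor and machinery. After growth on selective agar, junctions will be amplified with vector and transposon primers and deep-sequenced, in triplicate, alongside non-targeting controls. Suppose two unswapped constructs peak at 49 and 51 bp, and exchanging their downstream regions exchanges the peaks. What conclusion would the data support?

Let's ride along with the target plasmid. It enters a cell, starts replicating and waits while the machinery is made. Cascade then binds the 32-bp target, TniQ and TnsC assemble beside it, and the transposase meets DNA about 49 bp further on. That position and its five-base duplication lie within the 60 bp we swapped, so the exchange includes the DNA that is actually attacked.

Could life on a plasmid mislead us? Its supercoiling, replication and transcription differ from the chromosome's, and could alter efficiency or perhaps spacing. But every construct occupies the same position in the same backbone. A general plasmid effect would act on all of them, whereas we need something that moves the peak by two bases in opposite directions according to the downstream region. That would itself be an effect of the downstream DNA. The context therefore limits only how exactly we can predict chromosomal profiles.

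Next, the cell spends hours growing on agar. Once made, a junction is copied faithfully, and target immunity discourages further insertions nearby. Selection could distort our picture only if insertions two bases apart differed substantially in fitness, which is unlikely in these short fragments. If the host carries the same lac targets, its chromosome may receive insertions too, but those junctions lack the vector primer site. What we amplify is a stable record of the plasmid events, and a two-base length difference will hardly bias the PCR.

We can therefore conclude that, for these two sites in this setting, the downstream DNA determines the preferred insertion distance, since the peak follows it while the guide-matching sequence stays fixed. This fits a mechanism in which the targeting complex sets an approximate window and local sequence preference picks the position within it. The swap doesn't identify the responsible bases or exclude smaller target effects elsewhere, but it answers her question for this pair.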